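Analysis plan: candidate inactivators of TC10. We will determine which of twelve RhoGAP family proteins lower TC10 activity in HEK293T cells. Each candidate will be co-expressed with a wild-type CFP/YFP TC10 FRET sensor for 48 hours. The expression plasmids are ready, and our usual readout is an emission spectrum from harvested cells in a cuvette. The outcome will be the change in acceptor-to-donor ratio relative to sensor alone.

All measurements will be made on attached cells. Trypsinization alone can take overexpressed TC10 sensor from nearly fully active to baseline, so our cuvette routine would leave a real GAP almost nothing to lower.

Coated plates will carry the candidates, sensor alone, active and inactive mutant sensors, p50RhoGAP as a positive control, Rap1GAP1 as a negative control, and sensor-free blanks. We will rinse gently, fix in place with 3.7% formaldehyde for 15 minutes, and wash with PBS. Live attached controls will show whether fixation preserves the range.

We will read several positions per well from below, exciting near 433 nm. After blank subtraction, R is emission at 527 nm divided by emission at 475 nm. For sensor alone, (R − R_inactive)/(R_active − R_inactive) should approach one. If it is near zero, or p50RhoGAP fails, negatives will be reported as uninformative.

Candidates will be compared with sensor alone over at least three independent transfections. Hits will not be taken as proof of direct action. Any later GEF screen will deliberately use trypsinized cells, whose low baseline leaves room for an increase.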